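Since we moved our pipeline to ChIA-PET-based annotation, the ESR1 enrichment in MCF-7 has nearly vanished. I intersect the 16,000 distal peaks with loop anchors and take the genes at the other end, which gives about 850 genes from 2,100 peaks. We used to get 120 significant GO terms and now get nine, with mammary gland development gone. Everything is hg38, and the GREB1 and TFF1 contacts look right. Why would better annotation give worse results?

Most likely you have lost statistical power. The assignments may be more accurate, but you discarded 87% of the peaks. ChIA-PET detects only a fraction of contacts, favouring strong ones like GREB1 and TFF1, so a missing loop doesn't mean there is no target. For enrichment, unlinked peaks should go to the nearest gene. Some of the original 120 terms were probably also inflated, because proximity annotation favours developmental genes with large loci.

1. Build a hybrid list. Include genes with promoter peaks unless you are asking only about distal regulation, use loops where available, and assign every remaining peak to the nearest TSS. Check both anchor orientations and allow about 5 kb around each TSS.
2. Run your old annotation on just the 2,100 looped peaks, and on several random sets of 2,100. If these collapse too, peak loss is the explanation. If they hold up, look at the loop assignments.
3. Match the background, using all assignable genes for the hybrid list and genes at any loop anchor for the loop-only list. If you keep only expressed genes, filter the background too.
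4. Run all peaks through Poly-Enrich or ChIP-Enrich, with the hybrid map as the locus definition. If mammary gland development survives their locus size correction, it is reasonable to report.

Compare fold enrichment as well as FDR, since a similar fold with fewer genes points to lost power. Keep the 850 genes as a higher-confidence subset, and check them against oestradiol-responsive genes in MCF-7.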